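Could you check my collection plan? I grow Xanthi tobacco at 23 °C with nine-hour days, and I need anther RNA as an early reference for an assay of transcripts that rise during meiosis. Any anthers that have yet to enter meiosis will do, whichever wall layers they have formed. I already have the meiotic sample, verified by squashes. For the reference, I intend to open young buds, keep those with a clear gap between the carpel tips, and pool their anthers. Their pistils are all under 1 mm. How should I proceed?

The deciding detail is that you will accept any anther that has not reached meiosis. In your cultivar and conditions, meiosis begins roughly three days after the carpel tips start to fuse, so a clearly open pistil puts a bud comfortably on the early side. Your selection rule will do the job.

Choosing by open carpels causes trouble when the anther event falls within the long period during which they stay open. The inner tapetum, for example, forms about two days before fusion, so open buds can lie on either side of its appearance. Separating those would require sections of both organs from each bud. Both kinds qualify for your reference, so you can collect as planned.

1. Assign separate plants to at least three biological replicates, and harvest at the same time of day as you did for the meiotic sample.
2. Open each bud under a dissecting microscope with clean, RNase-free tools. Keep it if you can see a gap between the carpel tips, and skip it if you cannot tell.
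3. Remove the anthers promptly, leaving petal and carpel tissue behind, and transfer them to a tube chilled in liquid nitrogen.
4. Pool enough anthers to meet your extraction kit's minimum input, using a similar spread of bud sizes in each replicate. Store the tubes at −80 °C.
5. Extract the RNA by the procedure used for the meiotic sample, treat it with DNase, and check its quantity and integrity.
6. Assay both sets together with your usual reference genes and controls lacking reverse transcriptase.
7. Describe the material as premeiotic anthers from buds with open carpels, and state the cultivar and growth conditions.

The time margin is approximate and rests on limited evidence from this cultivar. If you later change genotype or lighting, check the anthers of a few selected buds before reusing the rule.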